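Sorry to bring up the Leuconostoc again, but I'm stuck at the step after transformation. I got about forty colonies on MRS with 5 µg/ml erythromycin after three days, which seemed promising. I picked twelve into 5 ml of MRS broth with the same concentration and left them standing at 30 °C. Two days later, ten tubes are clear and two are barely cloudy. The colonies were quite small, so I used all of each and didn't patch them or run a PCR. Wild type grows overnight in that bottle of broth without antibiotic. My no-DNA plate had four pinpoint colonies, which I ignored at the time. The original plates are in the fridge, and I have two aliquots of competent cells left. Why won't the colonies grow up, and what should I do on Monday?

My best bet is background that survived on agar, though forty versus four suggests some real transformants, which can struggle when tiny colonies go into 5 ml. A dose that suits plates can also be too high in broth. On Monday:

- Restreak twelve remaining colonies and both cloudy cultures on fresh MRS with 5 µg/ml erythromycin, alongside wild type. If wild type grows, try 10.
- PCR whatever regrows, with plasmid and wild-type controls.
- Start positives in 0.5 ml of selective broth, then scale up. If your erm gene is inducible, first give them two hours at 0.05 µg/ml. If they stall, try 0.5, 1 and 2.5 µg/ml, and use the lowest that stops wild type in broth.

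Save the competent cells for now. If nothing is positive, check that your replicon works in Leuconostoc, then use one aliquot for your construct and one for a proven plasmid, with three hours of recovery.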